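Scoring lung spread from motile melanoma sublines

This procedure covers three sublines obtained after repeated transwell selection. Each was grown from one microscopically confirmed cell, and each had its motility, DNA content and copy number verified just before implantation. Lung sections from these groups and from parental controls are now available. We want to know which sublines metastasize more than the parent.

Lung deposits arise from whichever implanted cells thrive. With an uncloned pool, those may be residual parental-like cells, so inoculum and lesions must be compared. These sublines are newly checked clones, which leaves no such carryover to trace.

1. Code the slides, because knowing the group can bias scoring.

2. Count deposits at fixed section intervals, so that lungs are sampled equally.

3. Compare each subline with the parent using counts per mouse, since animals are the independent units.

4. Attribute deposits to the implanted subline, because it supplied all the tumor cells.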